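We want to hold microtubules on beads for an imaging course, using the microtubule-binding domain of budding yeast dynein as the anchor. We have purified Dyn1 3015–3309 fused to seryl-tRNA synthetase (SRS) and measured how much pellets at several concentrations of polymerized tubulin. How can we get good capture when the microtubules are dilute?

Most people would add more fusion, but that leaves each contact weak. With tubulin T in excess, bound/free = T/Kd, so fraction bound = Bmax × T/(Kd + T), where Bmax is the plateau. Kd depends on stalk helix register, which four residues can switch, and 3015–3309 behaves as weak 89:82.

Therefore, change the construct. Graft Dyn1 3097–3220 directly onto SRS's coiled coil, or disulfide-link 3019–3309 (85:82) through K3077C/A3250C without reductant. Expect the graft to bind roughly ninefold more tightly. That factor is imprecise, so repeat your titration.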